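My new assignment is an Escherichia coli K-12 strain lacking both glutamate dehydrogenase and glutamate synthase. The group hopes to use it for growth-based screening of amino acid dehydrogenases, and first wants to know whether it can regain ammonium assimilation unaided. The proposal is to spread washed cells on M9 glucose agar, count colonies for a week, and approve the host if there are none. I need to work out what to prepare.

Approval would rest on an absence of colonies at a single ammonium concentration, which bothers me. Bacillus subtilis without glutamate synthase would pass such a test: 10⁷ cells yield no suppressors on 25 mM ammonium sulphate. Yet on 134 mM, especially with 74 mM urea, it throws off mutants that assimilate through aspartase.

Neither that effect nor those amounts are established for E. coli. Still, more substrate is the first thing to try before calling a bypass out of reach.

Our M9 has 1 g of ammonium chloride per litre, about 19 mM. I'll make the main selection plates with 5 g per litre, about 93 mM, and pour normal M9 alongside. Both get equal, counted inocula from the same washed cultures, followed by eight days at 37°C. I also need high-ammonium plates containing glutamate, to check that the extra salt doesn't itself prevent growth. Any candidate gets restreaked without glutamate on the agar it came from.

My report will specify the media and cell numbers, and I'll approve the host only if the fivefold plates also yield no true suppressors.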